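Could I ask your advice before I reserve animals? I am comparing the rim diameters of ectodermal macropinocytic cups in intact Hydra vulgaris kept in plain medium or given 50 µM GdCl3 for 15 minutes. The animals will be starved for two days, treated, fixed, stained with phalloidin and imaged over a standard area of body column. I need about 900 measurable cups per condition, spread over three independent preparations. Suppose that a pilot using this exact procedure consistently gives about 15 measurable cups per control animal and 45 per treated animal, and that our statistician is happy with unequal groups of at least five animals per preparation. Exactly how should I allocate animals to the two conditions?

I need to work backwards from measurable cups, since the two conditions yield them at different rates. At 15 per animal, 900 control cups take 60 animals, or 20 per preparation. At 45 per animal, 900 treated cups take 20 animals, which rounds up to seven per preparation and gives about 945. Both groups clear the statistician's minimum of five.

Could I lose cups somewhere that this arithmetic misses? Starvation might change how many form, the animals might contract during fixation, and washing or mounting might damage the ectoderm. Some rims will also lie at angles that prevent measurement. But the pilot went through this exact procedure and counted only measurable cups, so those losses are already in the yields. I have no reason to discount them again, and a target of about 900 tolerates a small shortfall.

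I wonder about the threefold difference itself. Gadolinium could make cups form more often or stay open longer, and a fixed specimen cannot tell me which. That matters for explaining any change in diameter, but the comparison is of cups present at fixation, so it doesn't alter the number of animals needed.

Then there is the fact that cups from one animal are related observations. The treated cups will come from fewer individuals, so equal cup totals need not mean equal precision. Still, 21 treated animals give reasonable replication, both conditions appear in every preparation, and the statistician accepts unequal groups. Matching the control number would produce about 2,700 treated cups, far beyond what is required.

I would reserve 81 animals and allocate 20 to plain medium and seven to GdCl3 in each of the three preparations. That makes 60 controls and 21 treated animals, yielding about 900 and 945 measurable cups respectively. Given the consistent pilot, I am confident in this allocation.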